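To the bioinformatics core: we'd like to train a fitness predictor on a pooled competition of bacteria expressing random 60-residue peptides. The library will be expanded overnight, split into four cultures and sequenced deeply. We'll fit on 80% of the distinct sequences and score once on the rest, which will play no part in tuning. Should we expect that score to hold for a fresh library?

Ordinary overfitting would be the first concern, but your test set is kept out of tuning. What we would question is treating entries as unrelated because they aren't identical. When items share an origin, testing on one after learning from another rewards mere recognition.

Library construction and growth can produce peptides a residue or two apart, which survive read filters and appear in all four cultures. A large family, possibly a fifth of your data, would straddle the split. The score would then probably flatter the model, and you might credit it with general rules that it never learned.

Before splitting, let us calculate all pairwise distances and apply single-linkage clustering, at a cutoff within the range where the groups stop changing. Each family should go wholly into training or wholly into testing, represented by its most precisely measured member. If all are singletons, your split stands. Otherwise, quote the score on held-out families, with an interval based on their number.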